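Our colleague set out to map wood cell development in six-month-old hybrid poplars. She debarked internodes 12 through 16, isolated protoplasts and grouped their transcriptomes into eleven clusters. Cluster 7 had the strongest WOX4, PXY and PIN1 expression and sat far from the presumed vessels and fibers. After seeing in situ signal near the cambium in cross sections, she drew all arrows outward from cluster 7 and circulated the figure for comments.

The arrows are premature. With most initials lost during debarking, cluster 7 could be ray parenchyma, making it a destination. Rays can express these markers, differ from vessels and fibers, and pass through young xylem, so neither distance nor staining settles it.

She should obtain whole transcriptomes of microdissected rays, vessels and fibers, identify endpoints where correlation and upregulated-gene overlap concur, and trace backward to their origins. Other groups' findings are mixed, so she should check cluster 7 against the ray reference before reversing anything.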